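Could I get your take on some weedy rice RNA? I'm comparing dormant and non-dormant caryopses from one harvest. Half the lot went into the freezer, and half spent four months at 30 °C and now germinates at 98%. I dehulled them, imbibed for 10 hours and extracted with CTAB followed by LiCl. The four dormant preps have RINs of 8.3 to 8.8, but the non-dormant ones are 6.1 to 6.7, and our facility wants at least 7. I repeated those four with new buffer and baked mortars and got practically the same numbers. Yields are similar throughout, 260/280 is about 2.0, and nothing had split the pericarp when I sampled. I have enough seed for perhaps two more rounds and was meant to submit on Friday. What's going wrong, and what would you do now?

Your extraction is probably fine, and the lower RINs most likely come with the afterripening. In weedy rice, a few months of warm, dry storage can lower RIN by about two units even though the seed germinates fully, and early imbibition doesn't restore it. Your values follow the treatment exactly and survived fresh buffer and baked mortars, so I wouldn't spend seed on another identical round.

The mechanism is less certain. RNA probably fragmented during four months at 30 °C, which the frozen half escaped. The non-dormant grains may also be turning over RNA at 10 hours, since germination starts well before the pericarp splits. Less likely, those grains carry more nuclease that acts during lysis.

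Send the facility the traces today and ask them to accept all eight, explaining that a cutoff of 7 excludes the treatment itself. Distinct 18S and 25S peaks with modest smearing and a DV200 above about 70% make a good case, particularly as RIN wasn't designed for plants. Request plant rRNA depletion with random priming for every sample, because poly(A) selection would turn uneven integrity into 3′ bias that can mimic differential expression. If that's unavailable, 3′ tag sequencing is reasonable for gene counts. I'd submit on Friday, using the original preps so that extraction round isn't confounded with dormancy.

If you want the cause, use part of one round on dry grains from both lots, plus imbibed dormant and non-dormant powders extracted separately and mixed equally. Low RIN in dry afterripened grain points to storage, which no extraction will repair. A drop only after imbibition suggests turnover, and only then is sampling both groups earlier or using excised embryos a promising fallback if the facility refuses. If the mixture is as bad as the non-dormant prep instead of intermediate, suspect lysis, and halve the tissue per volume of hot CTAB with fresh mercaptoethanol.

In the analysis, compare gene body coverage, numbers of detected genes and the most abundant transcripts between groups, but don't include RIN as a covariate, since it would absorb your dormancy effect. Some expression differences may reflect recovery from storage rather than dormancy release. Meanwhile, seal and freeze the remaining dry afterripened seed so it stops aging.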